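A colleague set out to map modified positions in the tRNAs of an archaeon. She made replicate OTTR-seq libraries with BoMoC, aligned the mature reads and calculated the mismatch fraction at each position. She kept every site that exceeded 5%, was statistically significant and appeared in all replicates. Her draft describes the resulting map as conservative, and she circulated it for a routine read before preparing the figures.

Review: The word "conservative" does not hold for guanosines and cytidines. In these libraries they often misread more than 5% of the time with no apparent modification, and they make up most of a GC-rich tRNA.

Neither of her safeguards catches this. Systematic errors recur in every replicate. Background also differs from site to site, so with enough reads the noisier positions become significant, even against a baseline for their own base.

The essential revision is to require a rate above 10% at G and C while retaining 5% at A and U. She should pair this with a test against each base's 75th-percentile rate, at Benjamini–Hochberg adjusted p < 0.05. Significant sites that miss their rate threshold belong in a separate moderate-confidence table, where weak true signals will be mixed with noise.

These thresholds have no independently measured error rate. She can check them by plotting log-scale rates for each base with known modifications marked. A scatter of unannotated G/C calls barely over the line would suggest remaining background.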